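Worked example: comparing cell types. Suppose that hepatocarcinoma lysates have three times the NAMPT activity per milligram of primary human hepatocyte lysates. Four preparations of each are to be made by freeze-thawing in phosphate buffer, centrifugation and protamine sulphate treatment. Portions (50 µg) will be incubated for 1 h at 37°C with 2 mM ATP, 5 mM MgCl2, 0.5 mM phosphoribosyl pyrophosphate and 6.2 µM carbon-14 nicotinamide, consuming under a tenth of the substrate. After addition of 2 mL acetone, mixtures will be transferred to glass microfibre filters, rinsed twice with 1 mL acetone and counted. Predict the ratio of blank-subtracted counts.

The counts depend on a solubility difference. NAMPT converts nicotinamide into charged nicotinamide mononucleotide (NMN), which precipitates in excess acetone and stays on the filter, while nicotinamide dissolves and washes through.

Since over nine tenths of the label remains unreacted, it is worth asking whether some could stick and compress the ratio. Nicotinamide is readily soluble in acetone, however, and two rinses should leave little behind. Both sample types contain the same protein mass and nearly the same remaining substrate, so their carry-over should be similar and be removed by the blank. To pull a ratio of three down to two, background surviving subtraction would have to equal the whole hepatocyte signal, which is unlikely with a matched blank.

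You might also wonder about other enzymes in a crude liver extract. Nicotinamide N-methyltransferase is abundant in hepatocytes, but it needs S-adenosylmethionine, which you haven't added. Base exchange by NAD glycohydrolases likewise depends on diluted endogenous NAD, and centrifugation removes much of that membrane-bound activity. Neither is likely to rival a reaction supplied with ample phosphoribosyl pyrophosphate, ATP and magnesium. Any NMN converted onward to NAD keeps its label and also precipitates, so it still counts as one NAMPT turnover.

Finally, substrate depletion could hold back the more active lysate. With under a tenth consumed, nicotinamide stays above about 5.6 µM, around or above the enzyme's low Km, so the rate should fall by only a few percent at most from this cause.

You should expect blank-subtracted counts of about 3:1, hepatocarcinoma to primary hepatocytes. Equal protein loads, incubation times and specific radioactivity make the counts proportional to activity per milligram, and any constant fractional loss of product on the filters cancels in the ratio.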